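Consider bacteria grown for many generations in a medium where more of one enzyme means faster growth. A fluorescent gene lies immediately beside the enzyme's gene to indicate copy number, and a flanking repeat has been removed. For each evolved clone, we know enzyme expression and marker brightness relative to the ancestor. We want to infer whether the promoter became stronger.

Measure the selected gene's copy number, N, directly. Background-corrected fold expression is approximately E = N × P, where P is relative output per copy. Substituting marker brightness for N assumes both genes multiply together. Yet duplications can arise without repeats and end between them, and selection rewards only the enzyme. A flat marker therefore leaves N unknown.

Efficient qPCR doubles product each cycle, so N = 2^(−ΔΔCt), where ΔΔCt is the clone-minus-ancestor difference in Ct(gene) − Ct(distant single-copy reference). Hence P = E/N. Values clearly above one suggest a mutation, which sequencing and reconstruction must confirm.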